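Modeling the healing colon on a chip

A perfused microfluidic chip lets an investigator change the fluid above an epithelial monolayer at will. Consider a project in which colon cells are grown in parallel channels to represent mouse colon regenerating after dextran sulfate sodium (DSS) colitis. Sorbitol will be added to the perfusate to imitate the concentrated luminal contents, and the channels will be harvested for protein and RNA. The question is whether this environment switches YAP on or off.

Perfuse 0.1 M sorbitol for 20 minutes, because the regenerating colon gains only about 100 mOsm/kg. At this intensity, inhibitory YAP phosphorylation falls through OXSR1, apparently without NLK, and target genes are induced. The customary 0.2 M or more raises phosphorylation, so it would model the opposite response.

Evidence for the mild response is thin, and laboratories report mixed results. Verify it on the chip by running equally dense channels at 0, 0.05, 0.1, 0.2 and 0.4 M, measuring phospho-YAP relative to total YAP along with CTGF and CYR61 transcripts.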